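Tracking a hydroponic solution is meant to tell a grower what the crop has absorbed. From my reading, it can overstate manganese uptake twofold, because much of the metal leaves the water without reaching the plants, perhaps by precipitating. What I take from this is that knowing something has gone doesn't tell me where.

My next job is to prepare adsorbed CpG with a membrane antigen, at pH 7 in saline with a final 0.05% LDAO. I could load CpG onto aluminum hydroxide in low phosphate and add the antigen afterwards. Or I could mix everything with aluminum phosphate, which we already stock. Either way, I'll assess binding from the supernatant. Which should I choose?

The adjuvant is my crop and the supernatant my tank water. My unseen sink could be LDAO, which at this concentration can remove unbound CpG, probably by precipitation, even from neutral saline that stays clear. Negatively charged aluminum phosphate would leave most CpG exposed, so I should blame any partial depletion on detergent before calling it loading.

I'll take the first route, with 0.3 mg/mL CpG on 0.75 mg/mL aluminum hydroxide in about 2 mM phosphate. Binding should be essentially complete before detergent arrives, which appears to be protective. Since labs report differing results, I'll also compare aluminum-free CpG with and without LDAO, taking only the latter as full recovery. Then I'll recheck with antigen present and after storage.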